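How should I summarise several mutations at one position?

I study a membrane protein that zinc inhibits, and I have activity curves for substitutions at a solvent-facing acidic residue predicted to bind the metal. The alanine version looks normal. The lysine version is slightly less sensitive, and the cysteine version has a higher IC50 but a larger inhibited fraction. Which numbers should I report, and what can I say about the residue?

Lead with the normal alanine curve: inhibition does not require this side chain, which puts the prediction in question. Reading the other two shifts as confirmation fails because both can happen without a native contact. Lysine can repel zinc remotely, cysteine can offer it a new partner, and an IC50 is no binding constant.

For the numbers, first verify surface expression and activity. Cover submicromolar through millimolar zinc, including wild type and a mutant missing an essential ligand to reveal background inhibition. Test whether one component suffices or you need two:

relative activity = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2).

Report the high-affinity IC50, K1, together with its share of inhibition, f. K2 describes the weak component.

Then put your effort into alternatives. Inspect other conformations, mutate rival residues and look for a structure containing zinc. Simulations with imposed zinc bonds cannot verify those bonds.

Results vary between groups, and certain sites keep working after losing a ligand, so use those checks to see which case yours is.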